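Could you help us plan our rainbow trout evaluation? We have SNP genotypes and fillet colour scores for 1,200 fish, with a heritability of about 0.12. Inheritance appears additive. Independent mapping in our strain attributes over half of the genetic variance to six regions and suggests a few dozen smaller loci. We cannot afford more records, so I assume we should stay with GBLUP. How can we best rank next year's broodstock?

Six regions carrying over half the variance is the detail that matters. With roughly 50 QTL, a tuned random forest can outperform GBLUP on a wholly additive trait. Trees can focus on those regions, whereas GBLUP treats all markers alike beforehand. Having few fish and low heritability strengthens the case for trying one.

Simulate from your own genotypes with 50, 100 and 5,000 nested QTL, crossed with plausible heritabilities and reference sizes. QTL number matters most, because adding loci erodes the forest's accuracy and leaves GBLUP's almost untouched. Tune on one replicate, then run both models on 20 others, predicting offspring. Correlate predictions with true breeding values and report paired differences with standard errors.

Adopt the forest if it leads in scenarios resembling your mapping results, expecting a small margin. Regress true on predicted values too, since forest predictions tend to be compressed, giving slopes above one.

If your remaining variance is really polygenic, the benefit is plausible but unestablished, so simulate that as well. Include Bayesian variable selection, which also exploits sparsity.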